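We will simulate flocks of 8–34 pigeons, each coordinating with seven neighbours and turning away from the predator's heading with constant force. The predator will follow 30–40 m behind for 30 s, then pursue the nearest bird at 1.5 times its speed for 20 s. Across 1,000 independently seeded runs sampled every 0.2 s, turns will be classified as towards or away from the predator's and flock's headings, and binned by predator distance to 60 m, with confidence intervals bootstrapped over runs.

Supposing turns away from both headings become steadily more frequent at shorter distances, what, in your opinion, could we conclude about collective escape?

I notice first that the avoidance force is constant, so no bird is instructed to respond more strongly as the predator closes. Any distance trend must come from interactions among the birds and their changing geometry relative to the predator.

Could scoring alone produce it? A pursuer's heading lags behind its target's, so an ordinary sustained turn can count as turning away. To explain the trend, though, that bias must grow steadily with proximity and also favour turns away from the flock's heading, which alignment opposes. The lag exists during distant following too, and generally shrinks as the gap closes. Bearings can swing sharply in the last few metres, but I doubt that would generate a steady rise across tens of metres. Rerunning with avoidance switched off would measure this contribution.

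I also wonder about timing, since short distances occur mainly during the attack, when birds have already been turning and influencing their neighbours. That history could contribute substantially, but it is one way a collective pattern can emerge, and it adds no distance dependence to the individual rule.

So I would conclude that constant avoidance plus local coordination is sufficient, under this pursuit, to make turns away from both headings more frequent at close range. Seeing the same pattern in real pigeons would therefore not, by itself, show that individuals gauge predator distance and increasingly prioritise escape over alignment. It would be consistent with self-organised escape, without establishing that pigeons actually use this rule.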